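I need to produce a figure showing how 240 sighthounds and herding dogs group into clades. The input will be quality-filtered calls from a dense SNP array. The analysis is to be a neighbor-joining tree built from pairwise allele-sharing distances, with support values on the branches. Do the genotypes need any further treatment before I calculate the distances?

Each SNP call counts allele copies, so changing one allele moves it a single step along 0, 1 and 2. That is the basis of random flipping, which I'd want if I were teaching a small contrastive encoder to match corrupted versions of each dog. With dense panels, such an encoder misassigns held-out dogs to clades about four times as often when its only corruption is masking.

But my tree comes directly from distances. Nothing is trained to match versions of an animal, so I have no augmentation to select. Flipping would only put noise into the distances I want to measure, and masking would discard information.

I'll take the absolute difference between two dogs' counts at every marker called in both, average those differences and divide by two. Doing that for all pairs gives the matrix for neighbor joining. For branch support, I'll resample blocks of markers, because nearby SNPs are linked, and rebuild the tree from each resample.

The filtered genotypes go into the calculation as they are.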